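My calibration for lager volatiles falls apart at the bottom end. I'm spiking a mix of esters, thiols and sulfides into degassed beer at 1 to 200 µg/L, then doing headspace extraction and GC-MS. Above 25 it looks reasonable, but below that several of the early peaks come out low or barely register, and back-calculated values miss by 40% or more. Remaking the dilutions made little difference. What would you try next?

My best bet is that the beer and your handling are consuming a small, roughly fixed amount of the reactive analytes, which wipes out the lowest spikes. Thiols bind copper and oxidize readily once degassing has let air in. Light sulfides and esters can also escape during spiking, although that usually costs a similar percentage at every level.

First, refit your existing data with 1/x or 1/x² weighting, allowing for what is already in the unspiked beer. An unweighted line from 1 to 200 µg/L can easily produce 40% errors at the bottom, though it won't explain missing peaks.

Then run 2, 10 and 50 µg/L in both beer and nitrogen-purged 5% ethanol at beer pH, with blanks, and compare the added area per unit concentration. If only the thiols drop away, mainly in beer, it is matrix chemistry. Use freshly opened, ice-cold beer with minimal degassing, flush the vials with nitrogen, and try about 1 g/L EDTA. Spike below the surface last, cap immediately, and keep tray times short. Rising disulfides point to oxidation.

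If the thiols drop away in both matrices, suspect active surfaces, so fit a fresh deactivated liner and trim the column. If early esters are weak too, work on sensitivity and focusing. Use SIM, start the oven near 35 °C, and check whether the affected peaks sit under ethanol. For SPME, try Carboxen/PDMS at 35 to 40 °C for 20 to 30 minutes, with 1.5 g salt per 5 mL.

Use labeled internal standards where possible, and keep the spike solvent volume constant. If the thiols still fail, derivatize them or use sulfur-selective detection, since their natural levels in lager are often at or below your lowest standard. Meanwhile, quantify only down to the lowest level that reproducibly comes back within 20%.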